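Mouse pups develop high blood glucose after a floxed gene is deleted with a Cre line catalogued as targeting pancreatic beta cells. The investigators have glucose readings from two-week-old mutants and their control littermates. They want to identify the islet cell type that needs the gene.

Deletion can occur wherever Cre has been active, so the glucose readings reflect all recombined cells. Littermate controls cannot identify those cells, and a catalogue description may concern another age.

It follows that the targeted population must be measured. Cross in a Cre-dependent nuclear reporter and classify islet cells at two weeks by hormone staining. For each type, coverage equals its labeled cells divided by its total cells. Islet specificity equals labeled beta cells divided by all labeled islet cells. Check other tissues separately. Any substantially labeled population remains a candidate until a more restricted deletion excludes it.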